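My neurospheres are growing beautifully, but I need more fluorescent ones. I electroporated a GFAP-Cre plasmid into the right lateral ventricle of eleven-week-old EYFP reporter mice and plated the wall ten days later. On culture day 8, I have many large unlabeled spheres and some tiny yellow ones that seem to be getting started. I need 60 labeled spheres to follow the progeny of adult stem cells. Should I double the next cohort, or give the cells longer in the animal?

Neither change is likely to get you there. The route of entry appears to decide which cells are labeled, regardless of the GFAP promoter. Roughly nine in ten electroporated cells lie at the ventricular surface, and most carry the ependymal marker FoxJ1. Given time they produce a few neurons, but even after eight weeks you should expect essentially no spheres from them. Here is what I would do.

1. Obtain GFAP-CreERT2 reporter mice and label with tamoxifen. This is the change that matters most, because it reaches the sphere-forming lineage. The cost is additional recombination in deeper astrocytes. Direct transfection of sphere cells also works for questions that concern only the dish.

2. Compare about three induced mice with three electroporated mice. Cut sections from additional electroporated animals, so you know that a blank culture is not just a failed surgery. My advice rests on sparse evidence from one protocol in young adults, and this pilot will tell you whether it holds for yours.

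3. Define the diameter that qualifies as a sphere in advance, and keep a separate column for smaller objects. Your tiny yellow ones will probably arrest at 5-10 cells, be most plentiful at about two weeks and nearly disappear by four.

4. Dissociate and replate anything that looks positive. Self-renewing spheres will grow again, whereas the arrested clusters will vanish. Do not spend weeks feeding them or supplementing with FGF2 or LIF.

5. Work out p, the yellow share of qualifying spheres, and use 60/(p × spheres per mouse) animals, rounded up. Should an arm give zero out of N, its approximate 95% upper bound is 3/N, before allowing for mouse-to-mouse variation. Take that as your signal to end the arm and build the main cohort around tamoxifen induction.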